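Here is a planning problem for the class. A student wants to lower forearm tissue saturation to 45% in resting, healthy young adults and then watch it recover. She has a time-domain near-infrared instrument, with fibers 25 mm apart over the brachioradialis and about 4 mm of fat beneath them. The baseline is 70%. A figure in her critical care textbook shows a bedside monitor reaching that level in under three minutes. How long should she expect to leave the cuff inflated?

She should expect about six minutes. Before using any published slope, ask what instrument produced it. Bedside monitors are usually continuous-wave devices, and some fall at around 10 points per minute. With her time-domain arrangement, about 4 is the better starting value.

Now divide the required drop by the rate. Twenty-five points divided by 4 is a little over six minutes, provided the decline stays linear. Ordinary rates of 3 to 5 would put that between five and roughly eight minutes. At three minutes she would still be near 58%.

You may object that time-domain measurements can see deeper and ought to fall faster. But the reported number reflects both the algorithm and the whole sampled volume, including skin and fat. Calculating from muscle oxygen consumption overlooks that too.

I would have her choose a fixed duration, confirm occlusion by the vanished finger pulse, and measure first-minute slopes in a pilot. That last step matters because evidence across devices is sparse, and we do not know which kind reads closer to the truth.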